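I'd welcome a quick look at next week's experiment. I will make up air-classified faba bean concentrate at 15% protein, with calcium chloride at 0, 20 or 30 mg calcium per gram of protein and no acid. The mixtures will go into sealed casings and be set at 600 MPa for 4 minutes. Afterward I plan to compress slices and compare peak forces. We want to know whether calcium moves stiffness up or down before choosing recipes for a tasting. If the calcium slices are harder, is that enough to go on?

It is enough for that purpose. The case to watch for is the same suspension set by heat. There, calcium chloride lowers compression hardness while the small-strain modulus, G′, shows no clear change, so peak force gives a misleading picture of stiffness.

You are setting the gels at 600 MPa for 4 minutes. Unacidified gels of air-classified pulse concentrates made this way are smoother, and 20–30 mg calcium per gram of protein raises both hardness and G′. At your doses, the two measures agree on direction, and you can run the experiment as written.

1. Divide one batch among the three calcium levels, with replicate casings for each.
2. Give every casing the same pressure treatment and storage time.
3. Cut slices to equal dimensions and compress them at the same temperature, speed and strain.
4. Compare the mean peak force at each dose with the control, and report the values as hardness.

Take a clear rise in hardness to mean that calcium has also stiffened the gel, and choose your tasting recipes on that basis.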